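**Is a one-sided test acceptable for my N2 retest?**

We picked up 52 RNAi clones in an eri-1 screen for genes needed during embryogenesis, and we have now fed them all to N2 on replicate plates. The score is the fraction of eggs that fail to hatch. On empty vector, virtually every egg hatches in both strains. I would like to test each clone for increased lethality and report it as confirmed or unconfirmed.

**Best answer:** Testing only in the original direction is standard, and its flaw is that it misses hits that reverse on leaving an RNAi-enhanced strain. That matters for signals that can rise or fall, such as dye uptake. Your controls have essentially no lethality, however, so a knockdown has no room to lower it.

Go ahead with one-sided tests against N2 empty vector, treating plates as replicates and correcting for multiple comparisons. Expect some phenotypes to weaken or vanish. Report the latter as unconfirmed in N2, since incomplete knockdown can spare embryos even when the gene is essential.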